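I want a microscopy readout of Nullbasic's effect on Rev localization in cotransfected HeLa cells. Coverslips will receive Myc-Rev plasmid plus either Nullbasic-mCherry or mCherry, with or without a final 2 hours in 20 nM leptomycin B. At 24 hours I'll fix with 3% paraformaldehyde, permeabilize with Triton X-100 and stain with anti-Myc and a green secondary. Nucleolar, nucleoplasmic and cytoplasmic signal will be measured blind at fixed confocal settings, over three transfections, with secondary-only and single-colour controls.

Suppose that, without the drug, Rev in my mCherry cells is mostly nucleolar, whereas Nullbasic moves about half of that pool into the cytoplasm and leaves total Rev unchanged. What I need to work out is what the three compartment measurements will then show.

With total Rev unchanged, whatever leaves the nucleoli must appear elsewhere, and here it goes to the cytoplasm. As a rough illustration, a control distribution of 70% nucleolar, 20% nucleoplasmic and 10% cytoplasmic would become 35%, 20% and 45%.

Could Myc-Rev expressed alone behave differently from untagged Rev among other viral components? That would matter for a claim about infection, but this measurement concerns Myc-Rev in HeLa cells. Both groups have the same construct, and the control shows normal nucleolar targeting, so the expression system does not alter the prediction.

Integrated signal and mean brightness will look different. Nucleoli are small, so losing half their Rev is an obvious dimming. The same amount spread through the much larger cytoplasm gives only a modest rise per pixel, and nucleoli may remain the brightest structures. Background-subtracted signal summed through the cell is the right measure for the fractions.

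Leptomycin B blocks CRM1 export, so it should shift Rev back into the nucleus if the cytoplasmic pool is still shuttling. Whether that Rev re-enters nucleoli will depend on whether Nullbasic also weakens retention there. The mCherry controls, already mostly nucleolar, should change little.

Without the drug, then, Nullbasic cells will show about half the control nucleolar signal, roughly unchanged nucleoplasmic signal, and a gain in integrated cytoplasmic signal that matches the nucleolar loss. The sum of the three will stay the same.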